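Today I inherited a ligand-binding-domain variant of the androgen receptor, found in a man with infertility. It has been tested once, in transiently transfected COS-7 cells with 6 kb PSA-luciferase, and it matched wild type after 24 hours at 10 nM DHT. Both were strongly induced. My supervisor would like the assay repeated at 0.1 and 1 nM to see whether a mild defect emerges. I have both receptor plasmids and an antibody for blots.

Will wild type even respond at those doses? Tight DHT binding doesn't guarantee it. With this promoter I should expect roughly baseline at 0.1 nM and at most a doubling at 1 nM. Two silent receptors would look identical, and I could wrongly call the variant normal.

I'll therefore add a reporter with two hormone response elements and a TATA box, which should be well induced at 1 nM. Experience elsewhere is mixed, so my first plate will check both promoters with wild type, keeping 10 nM as a control. PSA also gets 2, 3 and 5 nM to catch its steep climb, plus 30 and 100 nM to look for the top.

For the comparison, I'll correct for receptor protein on the blot and set vehicle-treated wild type to one. Then I'll work out 100 × (variant / wild type − 1) in vehicle and wherever there is induction. Any defect on the synthetic reporter needs confirming within PSA's responsive range, since the two promoters won't necessarily agree.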